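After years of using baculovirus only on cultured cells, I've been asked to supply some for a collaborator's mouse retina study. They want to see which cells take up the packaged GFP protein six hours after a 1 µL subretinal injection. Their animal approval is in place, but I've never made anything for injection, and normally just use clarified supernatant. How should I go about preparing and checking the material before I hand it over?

I'd supply gradient-purified virus in sterile, low-endotoxin PBS. Clarified supernatant is too dilute for 1 µL, and contains free GFP, debris and medium components that could mimic delivery or inflame the retina.

Start with 200 to 500 mL of serum-free culture, harvested at 48 to 72 hours with viability above about 80%. Clarify, filter through 0.45 µm PVDF and pellet through 25% sucrose at 80,000 g for 75 minutes at 4°C. Resuspend gently and band on a 25 to 60% sucrose gradient at about 96,000 g for three hours. Dilute the band tenfold in PBS. Pellet in sterile tubes, soak overnight in 50 to 100 µL of PBS, then resuspend and spin briefly to remove needle-blocking clumps. Work aseptically with sterile, endotoxin-free reagents throughout.

Filter only the starting supernatant. Filtering concentrated virus can sharply reduce protein delivery while barely changing the titre, possibly by shearing the envelope and releasing cargo. If their approval requires a 0.22 µm step, do it on the diluted band, but first compare GFP delivery by filtered and unfiltered portions at equal, non-saturating doses, since dilution may not protect it.

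Titre the finished material, aiming for roughly 10⁹ to 10¹⁰ pfu/mL, or 10⁶ to 10⁷ per eye. Confirm cargo by western and, most importantly, six-hour uptake in cultured cells. Check sterility, mycoplasma and endotoxin, including a spike recovery control for the latter. Agree the endotoxin limit beforehand, since eyes are particularly sensitive, and confirm that their biosafety approval covers your construct.

Supply vehicle, identically purified virus without GFP, and free GFP matched for fluorescence. If your construct also has a mammalian promoter driving GFP, expression could contribute by six hours, so use one with only an insect promoter. Suggest confocal sections with a membrane marker and far-red anti-GFP staining to help distinguish uptake from surface binding and retinal autofluorescence.

Do a practice prep first, and test its GFP delivery after a week's storage and passage through their actual needle. Send the real batch in small, low-binding tubes at 4°C in the dark, with at least 10 µL spare per session for priming. A pilot with neat and tenfold diluted virus in a few eyes will settle the dose.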